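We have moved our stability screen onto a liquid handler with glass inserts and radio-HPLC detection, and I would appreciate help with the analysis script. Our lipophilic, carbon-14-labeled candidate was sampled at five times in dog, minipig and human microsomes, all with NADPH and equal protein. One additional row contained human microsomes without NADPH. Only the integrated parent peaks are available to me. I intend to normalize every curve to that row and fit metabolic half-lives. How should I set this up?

First, make the script require a no-NADPH row from the same preparation. Where none exists, it should print parent recovery and "metabolism undetermined," leaving the half-life empty. That applies to dog and minipig, even for an internal preview.

Lipophilic compounds can suffer non-metabolic losses that are tens of percentage points greater in one preparation than another, including in glass at equal protein. Such loss can grow over time, so normalizing to the human row could produce a convincing decay curve with no metabolism behind it. Radiodetection of parent cannot distinguish the causes.

Second, reprogram the deck with replicated rows for each species with and without NADPH, plus a microsome-free row. Data on how widely this problem occurs are scant, and this layout checks your compound directly. Minimize contact with plastic tips and compare initial recovery with the dose.

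Third, calculate 100 × (parent without NADPH − parent with NADPH) / starting parent for each species and time. Fit kinetics only where depletion clearly exceeds background and scatter. Otherwise, use early, linear metabolite formation. Report any large shortfall of products as unexplained loss.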